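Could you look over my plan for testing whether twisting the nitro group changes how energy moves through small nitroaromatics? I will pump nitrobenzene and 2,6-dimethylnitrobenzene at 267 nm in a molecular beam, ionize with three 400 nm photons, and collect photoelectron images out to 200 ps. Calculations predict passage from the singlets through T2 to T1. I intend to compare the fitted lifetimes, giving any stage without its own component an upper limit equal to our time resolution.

Add broadband transient absorption at 267 nm before assigning those limits. Dissolved nitrobenzene has a step lasting roughly 5 ps that gas-phase multiphoton imaging misses, even though it detects the singlets. Your comparison could omit a whole stage.

Probe both compounds across 340–750 nm in hexane and isopropanol, starting near 10 mM. In nitrobenzene, expect the blue absorption to fall as the red rises. If bands shift or narrow, fit cooling first. If their shapes hold and the rates match, favor an intermediate and calculate its ionization channels, since T2 may prefer a cation state your probe cannot reach. If the twisted compound has no extra component, fast decay remains plausible for it. Keep solution lifetimes separate from beam lifetimes. Should the calculated channels be out of reach, try an extreme ultraviolet probe and examine high binding energies.

Is that certain to recover the step? No, it has yet to be demonstrated for nitrobenzene. Book the absorption measurements now, and pursue the higher-energy probe only if spectra and calculation both indicate a hidden state.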